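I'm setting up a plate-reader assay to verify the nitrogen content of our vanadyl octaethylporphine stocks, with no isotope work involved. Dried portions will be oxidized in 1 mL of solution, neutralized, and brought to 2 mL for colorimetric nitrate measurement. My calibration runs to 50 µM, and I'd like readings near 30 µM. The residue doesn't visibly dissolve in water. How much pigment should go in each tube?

The customary response is to add excess pigment or irradiate it, but that blames insolubility for losses probably caused by inadequate base. Use 0.05 M K2S2O8 in 0.5 M NaOH, autoclaved with the residue in sealed tubes at 120°C for 55 minutes, and expect essentially full conversion without UV.

Your target is 60 nmol of nitrate, so load 60/4 = 15 nmol of pigment. A tenfold excess would read far off scale. Supporting evidence is sparse, so verify recovery on a weighed standard, using digested blanks and matrix-matched nitrate calibrants.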